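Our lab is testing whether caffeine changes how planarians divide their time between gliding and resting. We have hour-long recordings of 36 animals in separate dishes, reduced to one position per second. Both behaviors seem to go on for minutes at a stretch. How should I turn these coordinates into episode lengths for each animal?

Fit a two-state hidden Markov model with Student's t emissions (ν = 5). Gaussian emissions let one misplaced position interrupt a rest, even on a log scale, making episodes artificially short.

Use speed and acceleration, each transformed by asinh(value/noise), with noise measured on a motionless animal. Replace turning angle, which is erratic at rest, with a reversal flag (v₁·v₂ < 0).

Share one covariance between states and fix switching at Δt/τ, initially with τ = 86,400 s. Release both constraints for one pass after convergence. Report how episode lengths change with τ.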